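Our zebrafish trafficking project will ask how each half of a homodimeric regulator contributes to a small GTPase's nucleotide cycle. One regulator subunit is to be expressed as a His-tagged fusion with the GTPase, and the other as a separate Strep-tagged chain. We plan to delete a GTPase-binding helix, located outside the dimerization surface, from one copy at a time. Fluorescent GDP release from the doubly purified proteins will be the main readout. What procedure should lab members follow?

1. Make four tethered constructs: the wild type, each single deletion and the double deletion. Include untethered controls to show what the linker does. Treat each mutant's stability as a separate question. In bacterial MglA–MglB, removing the partner-binding region from the fused subunit partly breaks up the complex, whereas removing it from the other subunit does not. Our proteins might be similarly vulnerable.

2. Purify on Ni-NTA and then a 5 ml StrepTrap column. Collect two 5 ml elutions in 2.5 mM desthiobiotin and run both on a gel. Suspect instability when a mutant's second fraction contains more Strep-tagged chain than the wild type's. Continue even if the gel looks right, since purification establishes composition only at capture.

3. Load 110 μl at about 5 mg/ml on Superdex 200 with multiangle light scattering. Look for free regulator dimers and assemblies near double the intended mass, both of which the unstable MglA–MglB construct forms. Use masses to name the peaks, since free MglB dimer and intact wild-type complex share an elution position.

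4. Hold every construct in assay buffer, at assay concentration and temperature, for the length of an assay. Gel-filter it, then check the peaks by light scattering or by subunit ratio on a gel. Never skip this step, because it is the one that tells you which species produce your rates.

5. Measure GTP hydrolysis, GDP association and GMPPNP exchange as well as GDP release, always against the tethered wild type. Release alone can make an important helix look unnecessary. The unstable MglA–MglB preparation releases GDP at nearly the normal rate, possibly through freed dimers contributing their helices, yet it is clearly defective in the other three assays.

6. Sort the results by the outcome of step 4. Record rates from any preparation that separates as those of a mixture, and assign the zebrafish subunits their roles from the constructs that stay together.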